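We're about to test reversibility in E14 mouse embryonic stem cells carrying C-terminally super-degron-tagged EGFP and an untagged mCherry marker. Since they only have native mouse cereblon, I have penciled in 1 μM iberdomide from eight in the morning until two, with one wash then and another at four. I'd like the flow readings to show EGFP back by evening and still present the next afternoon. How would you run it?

Keep your six-hour treatment, but use 10 nM. Native cereblon depletes the reporter nearly as rapidly at that dose, and roughly 70% of baseline should be back by five and remain the next afternoon. With 1 μM, expect a rise at five and another decline by eight, regardless of your four o'clock wash.

Collect cells before dosing, at two, five and eight, and at two the following day. Compare background-subtracted EGFP/mCherry with equally washed vehicle cells. If either late reading falls clearly below the five o'clock value, reduce the dose before adding washes.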